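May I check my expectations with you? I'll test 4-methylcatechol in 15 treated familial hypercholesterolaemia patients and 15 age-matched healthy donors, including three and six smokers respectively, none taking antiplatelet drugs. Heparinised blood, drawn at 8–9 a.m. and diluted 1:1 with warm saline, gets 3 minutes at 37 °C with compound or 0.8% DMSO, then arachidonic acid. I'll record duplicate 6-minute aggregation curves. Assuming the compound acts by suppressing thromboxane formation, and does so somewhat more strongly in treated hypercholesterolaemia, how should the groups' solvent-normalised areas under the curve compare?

The obvious expectation is a smaller normalised area in the patients. Arachidonic acid drives aggregation largely through conversion to thromboxane, so stronger suppression of that step should leave less aggregation relative to solvent.

Could the uneven smoking undo that? Smoking can increase platelet reactivity, but each person is compared with their own DMSO sample, which largely removes baseline differences along with the solvent's effect. Smoking would have to change sensitivity to the compound itself, and the imbalance is only three people in fifteen. Even if it shifted a smoker's normalised response by 15 percentage points, the gap between group means would move by only about three. That is small beside ordinary variation between donors.

So your expectation holds. Both groups should fall below 100% of their solvent control, with the patients somewhat lower at concentrations giving partial inhibition, and the groups converging where inhibition is negligible or complete. With fifteen per group, expect overlapping individual values, and a modest difference may fall short of statistical significance.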